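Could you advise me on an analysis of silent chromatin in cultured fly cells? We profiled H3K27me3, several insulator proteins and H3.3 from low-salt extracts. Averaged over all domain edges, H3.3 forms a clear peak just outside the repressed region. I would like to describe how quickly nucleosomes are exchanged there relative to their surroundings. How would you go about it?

Get the direction of exchange from metabolic labeling of new histones, such as CATCH-IT, in your cell type. Although H3.3 and turnover agree across the genome, they can point opposite ways at particular sites. At dCTCF-bound edges, the low-salt H3.3 peak sits where labeling drops below that of adjacent chromatin. At GAGA factor sites, the two climb together.

1. Align the edges on their transitions, with euchromatin always on the same side.
2. Split your average by the proteins bound within 1 kb, since pooling conceals opposing behaviors. Retain each protein's sites away from edges for comparison.
3. Plot H3.3, labeling and nucleosome density for every group, and compare labeling under the H3.3 peak with its flanks. GAGA factor sites are your positive control.
4. See whether any dip survives accounting for occupancy, because having fewer nucleosomes can itself reduce labeling.

If labeling is unavailable, describe only H3.3 enrichment, adding that existing data favor locally slower turnover at dCTCF boundaries. That expectation rests on averages from one fly line and does not cover individual edges.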